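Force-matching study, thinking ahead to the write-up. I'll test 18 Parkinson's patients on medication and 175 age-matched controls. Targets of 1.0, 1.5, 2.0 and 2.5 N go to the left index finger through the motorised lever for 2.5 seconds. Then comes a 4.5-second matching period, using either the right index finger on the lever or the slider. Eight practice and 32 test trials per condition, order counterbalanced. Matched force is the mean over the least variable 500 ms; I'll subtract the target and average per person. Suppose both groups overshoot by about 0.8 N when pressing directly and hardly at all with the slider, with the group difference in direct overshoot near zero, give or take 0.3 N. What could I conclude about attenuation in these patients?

Self-generated touch feels weaker than the same force applied externally, so people press too hard when matching directly. The slider removes the usual link between pressing and touch, and so controls for perceiving and remembering the target. The extra overshoot in direct matching measures attenuation.

Could patients tire and let the force sag? Even with overshoot, presses are only about 2–3 N, roughly a tenth or less of maximum finger force, and last a few seconds with breaks between. The steadiest 500 ms also avoids stretches of drift. Fatigue is too small here to hide a meaningful group difference.

I could conclude that these medicated patients show clear sensory attenuation, of about the same average size as controls. Taking ±0.3 N as the 95% confidence interval, the data argue against abolition or halving of the 0.8 N effect, while allowing a difference of up to roughly 40% either way. I'll report that interval with the direct-minus-slider contrast, and describe attenuation as broadly preserved in patients on their medication.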